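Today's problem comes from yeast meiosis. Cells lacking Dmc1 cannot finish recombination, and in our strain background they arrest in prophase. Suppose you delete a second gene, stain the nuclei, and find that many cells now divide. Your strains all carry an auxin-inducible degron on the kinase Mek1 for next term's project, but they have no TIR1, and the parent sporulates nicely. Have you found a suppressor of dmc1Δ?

Most of you would first set the double mutant beside the published dmc1Δ arrest and say yes. But you have made two changes, because the tag is a mutation too. A degron can leave as little as a tenth of the normal protein without auxin or TIR1. Your parent might manage on that, while an arrest that depends on Mek1 gives way. Putting the tag in every strain cannot cancel an effect that differs between genotypes.

So build two strains first, tagged dmc1Δ and the untagged double mutant. Then complete the set, with wild type, both singles and the double in each background. Blot uninduced, stage-matched samples with an antibody to Mek1 itself, since an anti-tag antibody misses your reference.

Within each background, subtract the dividing fraction of dmc1Δ from that of the double, using independent cultures for error bars. Does rescue survive without the tag? Credit your deletion. Does tagged dmc1Δ already divide? The tag is a suppressor. Are both changes needed? Report a joint effect. Many tags prove harmless, and this is how you find out.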